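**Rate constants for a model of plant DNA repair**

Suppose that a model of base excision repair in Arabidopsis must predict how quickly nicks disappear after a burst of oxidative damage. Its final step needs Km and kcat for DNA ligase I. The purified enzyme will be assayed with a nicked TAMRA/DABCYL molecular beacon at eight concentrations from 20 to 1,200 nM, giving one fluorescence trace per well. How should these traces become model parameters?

The natural first move is to fit every initial rate, adding a substrate-inhibition term if the curve turns down. However, beacon traces can lag, and apparent rates can fall, from roughly 300 nM upward even when unlabelled DNA shows no inhibition by gel. Fitting such points lowers Km and kcat, and a misleading Ki would make simulated repair stall as nicks accumulate. Experience of this is limited to one beacon and one bacterial ligase, so test the plant enzyme's range.

Read enzyme-free nicked and sealed standards beside the reactions. Divide each initial fluorescence slope by the sealed-minus-nicked difference in fluorescence per nM, taken where the standards are linear. Linear standards with no lag or downturn allow the full series.

Otherwise, measure early product (fraction ligated × substrate concentration) by urea gel with quencher-free substrate. Consider inhibition only if those rates also fall. If they hold up, first try fitting v = Vmax[S]/(Km + [S]) below the affected concentrations, with kcat = Vmax/[E]. Enter these in the model as apparent constants, or turn to gel time courses if Km approaches the cutoff.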